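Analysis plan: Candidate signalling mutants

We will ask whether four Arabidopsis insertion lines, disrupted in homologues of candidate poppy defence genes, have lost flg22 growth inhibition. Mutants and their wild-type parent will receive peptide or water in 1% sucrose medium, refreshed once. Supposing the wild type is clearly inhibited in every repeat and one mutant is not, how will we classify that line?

Refreshed sucrose medium gives misleading negatives when the seedlings are breadseed poppy, for which an Arabidopsis control cannot validate the conditions. Here every seedling is Arabidopsis, and the inhibited parent shows that both peptide and protocol work in the same species and background.

We will therefore keep the standard medium and schedule, express each genotype's treated weight relative to its own water control, and compare that response with the wild type's. A line that repeatedly shows no inhibition will be classified as having lost the flg22 growth response.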